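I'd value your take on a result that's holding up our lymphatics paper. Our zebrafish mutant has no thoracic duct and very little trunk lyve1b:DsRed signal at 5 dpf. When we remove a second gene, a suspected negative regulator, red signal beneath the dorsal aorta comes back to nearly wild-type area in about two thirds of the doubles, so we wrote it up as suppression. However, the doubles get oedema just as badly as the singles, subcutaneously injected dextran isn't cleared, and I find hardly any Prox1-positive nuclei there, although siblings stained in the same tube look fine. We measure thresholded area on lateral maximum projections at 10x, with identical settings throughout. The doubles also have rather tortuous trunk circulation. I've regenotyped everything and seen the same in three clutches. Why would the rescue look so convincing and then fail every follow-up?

My best bet is that the returning signal is venous. lyve1b also labels the posterior cardinal vein, and a dilated vein or ectopic venous plexus would fill the space beneath the aorta on a 10x projection. That fits the tortuous circulation, scarce Prox1 and failed drainage. Less likely, these are lymphatic sprouts that never acquired or kept their identity.

The quickest test is to watch the red structures for moving blood cells, then inject 2,000 kDa fluorescein dextran into the circulation and immediately take confocal stacks at 20x to 40x. In cross-section, a true thoracic duct is a separate, initially unfilled tube between aorta and vein. Prompt filling means a blood vessel or a lymphatic abnormally connected to one, and Prox1 helps separate those. If the structures stay unfilled, check that flow reaches that region, then follow sprouting from about 32 to 56 hpf, scoring parachordal lymphangioblasts.

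Include the second mutant alone, since it may enlarge veins by itself. Rescore all four genotypes blind, counting segments with a distinct duct and Prox1-positive endothelial nuclei over ten somites. Imaging at 4 dpf too helps limit distortion from oedema.

I'd take suppression out of the manuscript for now. If the vessels are venous, you can report that losing the second gene expands lyve1b-positive veins without restoring lymphatics.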